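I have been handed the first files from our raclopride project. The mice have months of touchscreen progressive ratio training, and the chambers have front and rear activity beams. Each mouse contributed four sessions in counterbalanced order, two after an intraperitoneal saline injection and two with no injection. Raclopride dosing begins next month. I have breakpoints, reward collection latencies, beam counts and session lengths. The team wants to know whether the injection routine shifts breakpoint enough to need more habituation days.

My first thought is a paired comparison of breakpoints. Is there any reason that would mislead me?

It could if these mice had received a dopamine antagonist and I were using steady performance to declare the drug inactive or movement normal. Under marginal blockade, spontaneous activity can drop while heavily practised, cued responses carry on. I would then need a separate prediction for beam-break rates, because even collection latency reflects a trained action.

But these sessions compare saline with no injection. No mouse has had raclopride yet, so there is no blockade for trained responding to withstand. The team is asking about breakpoint itself, and I have measured that directly. The paired comparison is right.

First, I will confirm that breakpoint was scored as the last completed response requirement, and that the schedule, reward and stopping rule were the same throughout.

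Second, before looking at the differences, I will agree with the team how large a shift would matter, using ordinary day-to-day variation as a guide.

Third, I will average each mouse's two saline sessions and subtract the average of its two uninjected sessions. That leaves one difference per animal.

Fourth, I will plot those differences and calculate their mean with a 95% confidence interval. This is the mean plus or minus t × s/√n, where s is the standard deviation of the differences, n is the number of mice and t is the critical value for n − 1 degrees of freedom. If the differences are badly skewed, I will bootstrap across mice.

If the interval lies within our agreed margin, I will report that the routine leaves breakpoint acceptably stable. If it lies beyond the margin, I will recommend more habituation. If it straddles the boundary, I will ask for more sessions before we decide.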